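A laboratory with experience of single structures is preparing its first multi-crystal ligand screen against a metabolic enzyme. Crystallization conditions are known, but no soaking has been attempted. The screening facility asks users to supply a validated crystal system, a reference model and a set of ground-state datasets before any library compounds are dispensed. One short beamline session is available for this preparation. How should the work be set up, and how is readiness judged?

Use the session to test solvent tolerance and collect the ground-state data together, with crystal growth made reliable beforehand. Transfer the condition to the facility's plates, seeding if necessary, until most drops give single crystals of roughly 50 µm or more. Check that packing leaves the target site accessible and that no buffer component occupies it. If the enzyme binds a cofactor, cocrystallize with a saturating amount (for example 5 mM NAD) unless that pocket is your target. Without it, nearby loops may stay mobile and swamp hit detection with false events, even at high resolution.

Test 0, 5, 10 and 20% DMSO for one and three hours, with three crystals per condition, discarding treatments that visibly destroy them. Also freeze about 40 crystals at the likeliest condition, such as 10% for one hour, using the intended screening cryoprotection. Include a few soaked with a known ligand.

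Collect the tolerance series first, then the ground-state batch if its condition holds up. A reserve batch at 5% is cheap insurance with only one session. Refine the reference against a good dataset with a typical cell, including waters, alternate conformations and bound solvent.

The system is ready when roughly 80% of mock-soaked crystals diffract to better than about 2.5 Å, share a space group with cell edges within about 1%, and refine automatically to consistent Rfree values. You should have at least 30 such datasets and clear density for the control ligand and any cofactor. Run PanDDA on the mock soaks to check that events don't keep recurring on the same loops.

If DMSO is damaging, try ethylene glycol. If cofactor density fades, add cofactor to the soak. If the control won't bind, try longer soaks, then another crystal form.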